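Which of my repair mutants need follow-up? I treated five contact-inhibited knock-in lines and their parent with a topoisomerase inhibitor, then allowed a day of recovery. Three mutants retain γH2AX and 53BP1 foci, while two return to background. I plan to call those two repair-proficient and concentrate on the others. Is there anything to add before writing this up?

Those two need testing most. A genotype can lose both markers while its DNA stays broken, and because the markers share a pathway, their agreement is not independent confirmation. How often this happens is unknown.

Run neutral comets on every line, including the parent, at washout and 24 hours, using a dose that gives clear, unsaturated tails. Score apoptotic cells separately. Rank by treated minus vehicle mean tail moment at 24 hours, across at least three independent experiments. Until that demonstrates repair, write only that the foci cleared.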